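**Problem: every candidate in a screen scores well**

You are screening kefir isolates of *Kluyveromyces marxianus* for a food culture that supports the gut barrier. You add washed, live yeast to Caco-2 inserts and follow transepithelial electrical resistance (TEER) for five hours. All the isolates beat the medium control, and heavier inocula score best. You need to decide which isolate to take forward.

**Likely cause.** Live yeast tend to raise Caco-2 TEER nonspecifically for about six hours, even when junctions are opening. Settled cells may add resistance, although this is unproven and metabolism may contribute. Your scores establish neither benefit nor safety, and there is no accepted correction factor.

**Remedy.** Rank the isolates by dye passage.

1. Qualify the monolayers by TEER before inoculation.
2. Set up medium controls, a harmless reference yeast, and low and high doses, such as 0.1 and 10 yeast per epithelial cell. A dose-dependent rise shared across species suggests a nonspecific effect.
3. Add Lucifer Yellow apically at 1 mg/mL together with the yeast.
4. Read basal fluorescence, F, at the start and hourly for at least seven hours, with excitation at 425 nm and emission at 540 nm.
5. Calculate relative flux as 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). This allows for the dye that healthy layers pass. Values reliably above 100 indicate leakage, while values reliably below it support tightening.
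6. Set the endpoint from a pilot time course. Dye builds up slowly, so an early lack of difference settles nothing.
7. Assay cell death in parallel, because leakage points to junctions only when the cells are intact.
8. Blot membrane-enriched extracts for ZO-1 and occludin at two, four and six hours. Stain ZO-1 and look for gaps, broadening or zigzag borders.
9. Test secreted products separately with sterile-filtered supernatant. TEER is suitable for this. Read immediately and at about 90 minutes against pH-matched medium.

**Interpretation.** Trust agreeing flux and protein results over TEER. Until you have them, report that resistance rose and junction status is undetermined. The evidence covers only three yeast species on Caco-2 without mucus or flow, so use your controls to check whether your isolates behave similarly. Some may truly tighten the barrier.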